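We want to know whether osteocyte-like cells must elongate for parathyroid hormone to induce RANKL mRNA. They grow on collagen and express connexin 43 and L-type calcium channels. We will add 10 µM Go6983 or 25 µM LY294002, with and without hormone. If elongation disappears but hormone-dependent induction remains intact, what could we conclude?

Blocker experiments mislead when a second action gets attributed to the advertised target. Unlabelled antibody fragment, for instance, can displace a peptide-bearing tracer from apparently nonspecific sites, inflating estimated receptor binding. Your drugs both reportedly affect L-type channels, so lost elongation could be wrongly blamed on PKC and PI3K.

That may well be how they act in your dishes, but the error requires you to name a target, and your question names none. You only need cells that keep their shape, and you will observe that directly. Go ahead as planned. If the hormone still induces the transcript in those cells, conclude that elongation is unnecessary for that induction.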